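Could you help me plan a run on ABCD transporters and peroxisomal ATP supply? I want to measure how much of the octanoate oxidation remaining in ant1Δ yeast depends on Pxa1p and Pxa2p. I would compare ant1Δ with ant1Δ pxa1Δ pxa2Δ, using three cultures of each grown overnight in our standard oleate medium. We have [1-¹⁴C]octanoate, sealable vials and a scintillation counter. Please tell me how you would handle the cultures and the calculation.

The transporter you are measuring is yeast's own Pxa1p/Pxa2p in an ant1Δ background, and its contribution is detectable after growth on oleate. A switch to ethanol is needed when the triple mutant is used to test human ABCD2 or ABCD3, whose effects oleate hides. Neither is in your strains, so your usual medium is the right choice.

Grow all six cultures together in one batch of it. Wash the cells and adjust them to an OD600 of 1 in 9 g/L NaCl. Make a tenfold dilution into saline with 50 mM MES at pH 6 and 10 µM labelled octanoate, seal the vials, and hold them at 28°C for one hour. Include cell-free blanks.

End the reactions with perchloric acid and let NaOH absorb the CO₂ overnight. Count that fraction and the acid-soluble products, correct for the blanks, and add them together.

Finally, subtract the triple mutant's mean from the ant1Δ mean, divide by the ant1Δ mean, and report that value as the share of remaining oxidation that depends on Pxa1p/Pxa2p.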